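Antibody staining is meant to show how much alpha-synuclein remains in nerve terminals. Where the protein is aggregating, an antibody aimed at the edge of the aggregate core can make occupied terminals look empty, possibly because its site is buried.

Antibodies also serve to screen HIV envelope proteins for vaccine research. An abundant, properly processed protein may scarcely stain because a sugar chain shields the chosen site. Both methods count accessible sites, so concealment passes for absence.

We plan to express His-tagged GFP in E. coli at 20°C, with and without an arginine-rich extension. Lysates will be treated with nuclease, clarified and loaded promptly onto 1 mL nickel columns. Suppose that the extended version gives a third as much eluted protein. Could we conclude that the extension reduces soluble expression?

Here too, one site reports the amount. The resin corresponds to the antibody, and the His tag to its target. Soluble cationic fusions can escape capture, possibly because their tags are masked, so we could blame the cells for protein that ran through the column. Removing nucleic acids does not establish that the tag is free.

Microscopists can switch antibodies, but nickel has only the tag to hold, so we must improve capture before comparing yields.

1. Split each unclarified lysate, keeping one half untreated.
2. Add one volume of 2% sarkosyl to nine of the other half, and mix gently for 15–18 hours at room temperature.
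3. Clarify, load and wash. Elute treated samples with a gradient to 500 mM imidazole containing 0.2% sarkosyl.
4. Blot the loads, flow-throughs and washes for GFP. Claim lower soluble expression only if the untreated loads differ.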